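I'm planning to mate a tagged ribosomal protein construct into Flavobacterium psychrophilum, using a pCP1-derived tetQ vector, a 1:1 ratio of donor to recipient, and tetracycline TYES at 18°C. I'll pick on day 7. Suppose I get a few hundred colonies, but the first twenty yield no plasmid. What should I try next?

Best answer: Many would suspect that the vector can't replicate in this host, but pCP1 replicons do work there.

Look instead at the assumption that those colonies needed the vector in order to grow. When a filter lets through things it was meant to stop, its output can be large with few or no real hits, and improving the earlier steps is guesswork because you can't see their effect.

Your plate would probably be dominated by recipients that received nothing. You might spend weeks adjusting ratios against that count. Nor would twenty negatives prove that transfer failed: among random picks, they only put the true fraction below about 15%.

Fix the selection first. In F. psychrophilum, tetracycline TYES can give hundreds of colonies at 6–7 days whether or not the donor holds a plasmid, and the reason is unknown. Exchange the tetQ coding sequence for aac(6′)-aph(2″), leaving its expression signals alone, and plate on 10 µg/mL gentamicin. Real transconjugants then take about 3–4 days, while an empty donor gives none. Include that empty donor at the same cell numbers, check both matings every day, and restreak early colonies for plasmid extraction.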